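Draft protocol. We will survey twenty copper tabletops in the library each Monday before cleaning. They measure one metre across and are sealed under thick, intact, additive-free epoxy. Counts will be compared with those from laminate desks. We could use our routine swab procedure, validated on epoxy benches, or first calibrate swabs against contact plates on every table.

Comments. Moving a validated procedure to new furniture invites error if the new surface changes what determined recovery. Bare copper does this: contact counts can exceed swab counts 100–1,000-fold, probably because cells injured by the metal die during swabbing and elution. Recovery figures from inert surfaces then make it look too clean.

That requires exposure to copper. These bacteria sit on epoxy, the very material used for validation, and the metal cannot reach them. Take the routine option.

1. Swab the usual template area with a moistened tip.
2. Elute, plate and incubate as normal.
3. Report colonies per square centimetre, with no copper adjustment.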